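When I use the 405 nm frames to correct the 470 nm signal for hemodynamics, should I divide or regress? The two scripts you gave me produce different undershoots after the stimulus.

I'd regress. Division assumes that blood changes both channels by the same fraction, but hemoglobin absorption and light paths differ between 405 and 470 nm. The leftover vascular signal peaks after the calcium response, so different scaling is the likeliest reason your undershoots disagree.

Subtract the camera offset, interpolate the 405 frames to the 470 time points, detrend and convert each channel to dF/F. Smooth the 405 trace over roughly 200 to 400 ms without shifting it in time, fit it to the 470 trace pixel by pixel with an intercept, and subtract the fit. Use one fit per recording, since single-trial fits are noisy. Division is a reasonable fallback when recordings are too short or dim for stable coefficients.

I can't see the scripts here, so check that their baselines and filters match, because high-pass filtering alone can create an undershoot. Then map the undershoot from each. If it traces vessels, it is probably residual hemodynamics. Also look for a fast dip in the 405 trace at response onset, since GCaMP isn't perfectly isosbestic there and that can bias the fit.

Don't simply pick the flatter trace, as activity can really fall below baseline. The best tiebreaker is a GFP-only mouse given the same stimulus, where a good correction should leave almost nothing.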